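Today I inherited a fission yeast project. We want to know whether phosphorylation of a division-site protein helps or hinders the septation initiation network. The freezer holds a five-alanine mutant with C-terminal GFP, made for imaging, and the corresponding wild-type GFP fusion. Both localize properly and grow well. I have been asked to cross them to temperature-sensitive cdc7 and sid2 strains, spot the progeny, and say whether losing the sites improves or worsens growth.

Before any cross, I must put the five substitutions into the native locus without GFP. I will amplify just the mutated region, use it to replace a counterselectable ura4 cassette at that locus, and sequence the entire gene through its own stop codon. If the disruption hurts growth, I will work in a diploid.

The freezer pair looks well controlled, but the wild-type fusion only tells me what GFP does to the normal protein. An effect requiring both GFP and the alanines would pass that control and be blamed on lost phosphorylation. Even the direction could be wrong: in budding yeast, net1-6cdk suppresses mitotic exit mutants when untagged, yet reportedly worsens them with TEV-9Myc attached.

That precedent is one allele and is partly unpublished, so our fusion may be harmless. I can check by comparing wild type and mutant, each with and without GFP, in the sensitive strains. My answer will come from independent untagged doubles, spotted beside single-mutant siblings below and above their temperature limits.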